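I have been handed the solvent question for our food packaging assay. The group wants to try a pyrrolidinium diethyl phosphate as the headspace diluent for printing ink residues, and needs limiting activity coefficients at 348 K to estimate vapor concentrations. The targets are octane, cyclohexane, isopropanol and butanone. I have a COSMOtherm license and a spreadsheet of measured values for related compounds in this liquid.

My instinct is to run everything at BP-TZVPD-FINE. That should suit isopropanol and butanone, but octane could come out ten times too high and cyclohexane about five. Retreating to BP-TZVP would leave both well under. So I'll begin the hydrocarbons at cheap BP-SVP-AM1, expecting a smaller shortfall.

Not every lab sees this pattern, which makes the spreadsheet useful. I'll predict its entries at all three levels, put them on the ion-pair basis, and take ln(predicted/measured). Whichever level has the lowest root mean square within a family gets that family's targets.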